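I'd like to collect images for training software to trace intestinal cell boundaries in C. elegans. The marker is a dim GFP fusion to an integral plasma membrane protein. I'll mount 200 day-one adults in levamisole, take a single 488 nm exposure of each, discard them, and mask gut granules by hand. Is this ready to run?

Cumulative photobleaching is the usual worry, but one exposure per animal takes care of that.

I'd question the laborious workaround, which you need only because the specimen is being handled gently. Detection often depends on something much tougher than the specimen, so rough processing gets rejected too soon. Diagnostic labs meet this with alkaline DNA extraction: it separates strands that sequencing preparation needs paired, yet some cleaned extracts sequence well, for reasons unknown.

Your potentially tough component is GFP lodged in a membrane. Masking will remove stretches of real boundary along with the granules, and teach the software gaps that don't exist.

Try heat before you commit. Brief fixation in plain 95°C water nearly eliminates gut autofluorescence at 488 and 561 nm, and membrane-anchored reporters generally hold their brightness and location. This is unexplained and rests on limited imaging, so test your marker.

Leave out levamisole, add about 1 ml of preheated water to rinsed worms, and cool promptly. Choose the shortest exposure, from seconds to a minute, that clears the granules. Compare tagged and untagged worms, fixed and live, at identical settings. Soluble, peripheral membrane, nuclear interior and mitochondrial markers preserve poorly, so don't add those. Heat also rounds the lumen, so take any training outlines of that surface from live animals.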